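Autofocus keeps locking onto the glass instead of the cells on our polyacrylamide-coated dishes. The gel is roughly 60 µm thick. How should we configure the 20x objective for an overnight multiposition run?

Let the hardware autofocus lock onto the glass, then apply an offset up to the cells. The gel's refractive index is so close to the medium's that its surface gives almost no reflection to track.

- Lock on the upper glass surface and focus on the cells using the offset. With a dry 20x, expect about 45 µm of travel for 60 µm of gel because of refraction, or about 60 µm with water immersion.
- Save an offset for each position, since gel thickness varies.
- Set any correction collar to the glass thickness, usually 0.17 mm, then fine-tune on the cells.
- Equilibrate the dish in its final medium on the warm, humidified stage for 45 to 60 minutes before saving positions.
- Take about five planes 2 to 3 µm apart, because the glass lock cannot follow gel swelling.

If the offset won't reach, have the software lock on the glass, release the lock and make a relative Z move at each position. If you only have image-based autofocus, restrict its search to about 15 µm either side of the cells so it cannot find the glass, preferably using transmitted light to limit bleaching.

Run the full position list for half an hour before leaving, and slow the stage if the lock drops between positions.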